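The inhibitor dynasore can remain on a microscope slide through fixation and rinsing, still fluorescing. Its short-lived emission mixes with that of green fluorescent protein, shortening the measured lifetime and suggesting protein interactions that need not exist.

Blood misleads by absorbing light. In a running mouse, changes in that absorption may explain why a brain image can brighten and then darken, imitating a rise and fall in neuronal calcium. In both cases, the concern is that a second substance influences the channel reserved for the first.

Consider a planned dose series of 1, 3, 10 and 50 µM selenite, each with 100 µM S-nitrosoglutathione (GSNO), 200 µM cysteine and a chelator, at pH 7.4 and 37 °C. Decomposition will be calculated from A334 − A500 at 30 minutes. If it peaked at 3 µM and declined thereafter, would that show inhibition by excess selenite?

The variable being raised could affect the sample's colour as well as its target, and an unwanted signal that grows with dose will masquerade as a dose response. Secondary products here contribute signal like the drug and vary over time like the blood. Counted as GSNO, they make faster reactions look inhibited.

From about 10 µM selenite upward, GSNO is consumed within roughly five minutes, after which absorbance rises to a plateau that A500 subtraction fails to remove. Inhibition therefore cannot be inferred. Record spectra every 30 seconds at each dose, and estimate extent from the minimum, as a lower bound, checking for loss of the 334 nm band. Since extent saturates, compare doses by fitting A(t) = c + a·exp(−bt) to the descent alone and ranking b.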